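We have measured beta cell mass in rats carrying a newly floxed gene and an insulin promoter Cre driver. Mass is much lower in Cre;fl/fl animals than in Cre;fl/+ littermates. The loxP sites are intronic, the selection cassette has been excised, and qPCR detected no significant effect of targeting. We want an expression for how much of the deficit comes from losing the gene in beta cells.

Only the affected rats lack a wild-type allele throughout the body. Call mean mass A in Cre;fl/+, B in Cre-negative fl/fl and C in Cre;fl/fl. Then

A − C = (A − B) + (B − C).

Provided Cre;fl/+ matches wild type, the first term reflects the insertions and the second reflects local deletion. Neither intronic placement, cassette excision nor qPCR makes the first zero, because protein may still be nearly absent. Therefore measure B, and stain those rats for protein before cells disappear. If B equals C, the site of action remains unproven.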